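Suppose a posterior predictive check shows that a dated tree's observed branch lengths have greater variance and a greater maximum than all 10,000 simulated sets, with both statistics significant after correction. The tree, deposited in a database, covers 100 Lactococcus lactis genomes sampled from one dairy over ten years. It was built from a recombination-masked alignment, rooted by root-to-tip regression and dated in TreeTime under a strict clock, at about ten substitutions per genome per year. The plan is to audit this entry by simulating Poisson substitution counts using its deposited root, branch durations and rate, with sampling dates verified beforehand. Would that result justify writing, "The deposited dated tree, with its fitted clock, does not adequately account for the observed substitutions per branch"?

Let's start with a substitution and see how it ends up in that comparison. It appears in the alignment, survives masking and is assigned to a branch. Could it be hidden by a second hit? At ten substitutions a year, a lineage gathers about a hundred per decade across roughly 2.5 million bases, so that is negligible. Masking removes some real changes, but the clock was fitted to the same masked alignment, so the counts and rate refer to the same sites.

Next, TreeTime turns those changes into durations. We are reusing the data that produced the fit, but fitting tends to pull durations towards the observed counts. That should make the observations look more ordinary, so it doesn't readily explain an excess beyond all 10,000 simulations. Unequal durations don't explain it either, since each simulated branch gets its own expected count.

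What about the root? Root-to-tip regression could have misplaced it, forcing many substitutions onto a branch with little time. Missed recombination, a mutator lineage or time spent in a frozen starter stock could also distort the fit. Those possibilities would matter if we were claiming that the biological rate varies. But the sentence is about this deposited tree with this clock, and a bad root is part of that entry. They would be reasons why it fails, and the sentence would remain true. Sampling-date errors are being checked beforehand.

Fixing the root, durations and rate does leave out their uncertainty, so this is strictly a check at the fitted values. Again, those are exactly the values being audited. And although the variance and maximum could both reflect one extreme branch, the wording doesn't claim that the misfit is widespread.

So yes, that result would justify the sentence. Run the audit as planned and, if it comes out that way, write it as it stands.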